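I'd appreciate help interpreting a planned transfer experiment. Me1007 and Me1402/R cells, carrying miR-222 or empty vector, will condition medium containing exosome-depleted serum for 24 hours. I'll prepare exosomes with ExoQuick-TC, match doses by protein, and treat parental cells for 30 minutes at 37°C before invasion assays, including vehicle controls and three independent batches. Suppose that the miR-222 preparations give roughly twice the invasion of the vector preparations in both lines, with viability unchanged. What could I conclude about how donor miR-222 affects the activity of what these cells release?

I start with what the assay registers, which is cells crossing a matrix after exposure to everything in the pellet. ExoQuick collects protein complexes and lipoproteins along with vesicles, and it can aggregate them, so the particles may differ from an ultracentrifuged preparation. Could that create the difference? Both arms receive the same reagent and serum, so if donor miR-222 changed nothing in the medium, I would expect similar invasion in both, even if both exceeded vehicle. A handling artefact would have to favour the miR-222 arm twofold across batches and in two lines, which seems unlikely. A co-precipitated factor from the donors could be responsible, but that would still be something they release.

Next I wonder about matching by protein. Residual serum protein may make up much of each pellet, so equal protein need not mean equal vesicle numbers. The miR-222 cells might therefore supply more active material or more potent material. That matters for a claim about activity per vesicle, but either would be a real difference between the preparations.

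Could more cells beneath the membrane simply reflect growth? Over a typical assay of a day or two, that would require roughly one extra doubling after a 30-minute exposure. I find that implausible, and unchanged viability argues against a survival advantage.

I would conclude that raising miR-222 in these donors makes their released, ExoQuick-precipitable material yield about twice the invasion at equal protein dose, in both lines. The vehicle arm will show whether the vector material is itself stimulatory, neutral or inhibitory. I would call the preparations exosome-enriched and leave the active component open. Attributing the effect to vesicles would take further fractionation, and attributing it to transferred miR-222 would take inhibition in the recipients, but your conclusion about the donors stands without either.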